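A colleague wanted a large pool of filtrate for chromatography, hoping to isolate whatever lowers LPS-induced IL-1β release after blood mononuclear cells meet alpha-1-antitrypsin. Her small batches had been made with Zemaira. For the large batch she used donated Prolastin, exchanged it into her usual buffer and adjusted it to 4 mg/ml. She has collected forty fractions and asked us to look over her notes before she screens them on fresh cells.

Her pool may contain no activity to isolate. Suppression tracks the protein's free Cys232 thiol, plentiful in Zemaira, whose purification includes reduction, and scarce in Prolastin. Changing the buffer leaves capped cysteines capped. Activity against ATP-triggered release offers no reassurance, because oxidized protein works there. Before screening, she should assay both exchanged stocks fluorimetrically, divide blank-corrected thiol molarity by protein molarity (about 77 µM), and test both unfractionated filtrates within donors, since the supporting evidence is limited. If her pool is inactive, she should remake it with thiol-rich material.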